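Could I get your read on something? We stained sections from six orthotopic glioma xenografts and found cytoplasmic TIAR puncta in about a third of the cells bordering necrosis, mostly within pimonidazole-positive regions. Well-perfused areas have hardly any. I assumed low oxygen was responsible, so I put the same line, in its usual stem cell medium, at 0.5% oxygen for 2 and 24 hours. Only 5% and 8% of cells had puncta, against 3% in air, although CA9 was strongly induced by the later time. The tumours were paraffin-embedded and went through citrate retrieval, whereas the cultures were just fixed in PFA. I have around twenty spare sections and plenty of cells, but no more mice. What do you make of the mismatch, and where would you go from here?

My best bet is that low oxygen alone isn't enough in that medium. Perinecrotic cells are also starved and acidic, whereas stem cell medium is rich in glucose and glutamine. Neurobasal and DMEM/F12 also contain sodium pyruvate, which can prevent granules in acute hypoxia, though it may not explain your 24-hour result. Your CA9 induction shows the cultures did sense hypoxia. The other possibilities are that the tissue puncta aren't stress granules, or that processing changes what you detect.

1. Check the puncta first. Co-stain one section per tumour for TIAR and G3BP1 or eIF3b, plus a secondary-only control, since necrotic borders autofluoresce. Colocalisation in intact cells supports stress granules. Use a few more sections for a human-specific marker and cleaved caspase-3 to exclude mouse macrophages and dying cells.
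2. Test the medium, in air and 0.5% oxygen. An hour before a two-hour exposure, rinse cells into serum-free, pyruvate-free DMEM with high glucose and glutamine, with and without 1 mM pyruvate added back. Then mimic the niche, comparing complete medium with pyruvate-free conditions: low glucose (0 to 0.5 mM) without glutamine, pH 6.5, and both combined, at 2, 6 and 24 hours. Fix immediately, because granules can dissolve on reoxygenation, and track viability and phospho-eIF2α.
3. Test the processing. Split untreated and arsenite-treated cells (0.5 mM, 45 minutes) between PFA alone and paraffin pellets with citrate retrieval. Similar scores make processing an unlikely explanation.

If the tissue puncta are real but cultures stay negative, try 0.1% oxygen, then large spheroids with necrotic cores, labelled with pimonidazole and embedded like the tumours. Save half your sections for follow-up.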